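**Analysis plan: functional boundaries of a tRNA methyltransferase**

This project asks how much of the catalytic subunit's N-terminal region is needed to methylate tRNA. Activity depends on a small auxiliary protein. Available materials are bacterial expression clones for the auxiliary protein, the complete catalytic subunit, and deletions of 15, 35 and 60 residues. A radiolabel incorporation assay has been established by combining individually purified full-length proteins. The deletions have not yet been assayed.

Every deletion should be co-expressed with the auxiliary protein before any region is classed as required. That protein may act as a chaperone, and a deletion made without it may remain inactive even though it binds. Successful mixing with the complete subunit cannot validate the deletions, because the missing region may be what permits recovery.

**Preparation.** All four constructs will carry C-terminal tags and will be produced both alone and with the partner from a dual-expression vector. Affinity capture will be followed by gel filtration, with aggregates excluded. Complexes of differing stoichiometry will be resolved by ion exchange and sized by light scattering where available. Calibrated gels will establish the amount of each subunit.

**Measurement.** Reactions will contain equal catalytic subunit. Co-expressed complexes will receive increasing free partner until rates plateau, to offset dissociation on dilution. Subunits made alone will be tested under the same conditions with no partner and with saturating partner. Partner alone and a co-expressed catalytically dead mutant will control for host activity.

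**Calculation.** Relative activity equals a construct's initial rate per enzyme divided by that of the complete subunit prepared by the same route. Active constructs will undergo tRNA saturation kinetics.

**Interpretation.** The comparison between routes is the primary outcome.

- Activity by both routes will classify a region as dispensable in vitro, and mixing may then be used for that construct.
- Activity only after co-expression will classify it as unnecessary for catalysis, with a probable role in assembly or recovery from aggregation.
- Inactivity by both will suggest a requirement only if a soluble, unaggregated complex formed.
- Absence of co-purifying partner will be recorded as a possible binding or folding defect.

**Limits.** Support for this effect is sparse, and rescue may be incomplete. Chaperoning will be tested by light scattering during gradual heating with zero to two partner equivalents. Delayed aggregation with the partner, but not with an unrelated protein, would support it. Cellular function will require separate experiments.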